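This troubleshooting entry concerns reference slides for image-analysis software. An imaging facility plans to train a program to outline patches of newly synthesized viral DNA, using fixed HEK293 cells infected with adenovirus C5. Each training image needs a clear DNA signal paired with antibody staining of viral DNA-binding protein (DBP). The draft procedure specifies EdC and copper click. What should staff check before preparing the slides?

Check the label against the cell line. EdC reveals adenoviral DNA in A549 but gives nothing usable in HEK293 or HER911, although the genomes are being copied. Substitute 50 µM 5-vinyl-2′-deoxyuridine (VdU) for hours 16 through 20 of infection. Once the cells are fixed, permeabilized, and stained for DBP, incubate them in fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS for 4 hours at 37°C. Include a slide lacking VdU to define background. The conventional dyes XFD488-6MT and 5-TAMRA-6MT do not work here, so specify the intercalating AO-6MT in the procedure.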